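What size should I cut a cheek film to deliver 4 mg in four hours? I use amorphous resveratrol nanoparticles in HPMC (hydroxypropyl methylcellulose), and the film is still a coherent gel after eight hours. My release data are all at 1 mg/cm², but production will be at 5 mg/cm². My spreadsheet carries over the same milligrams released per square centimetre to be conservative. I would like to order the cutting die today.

Hold the order until you have measured release at 5 mg/cm². Your assumption is not a lower bound. With more amorphous drug in a long-lived gel, released mass can drop by half or more, and Higuchi square-root scaling would be further off still. The probable cause is drug dissolving faster than it can escape, then precipitating within the film. HPMC cannot be trusted to prevent that.

1. Run the production loading alongside your present film. Good entrapment and even weights cannot substitute for this.

2. Record how long each takes to disintegrate fully in simulated saliva. No threshold is known, but roughly nine hours is a warning, while five or six may be workable.

3. Prepare for weak samples. Concentration equals measured payload × area × fraction released ÷ volume. Assuming a true 5 mg/cm², a 1 cm² piece releasing 3% into 50 mL gives 3 µg/mL. Calibrate well below that and dilute minimally at first.

4. If release is poor, replace the matrix with one that breaks up faster. This is your best chance of recovery. Try hydroxypropyl starch first, or pregelatinized starch, which may plateau lower. Leave plasticizer swaps until later. Small additions of polyvinyl alcohol or alginate may help only at low loading, and they can cost entrapment.

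5. Inspect the full curves in percent and mg/cm². Early flattening or reduced mass calls for a drug assay and X-ray diffraction on the used film. Check dose divided by volume against measured solubility too, in case the bath is saturated.

6. Verify content uniformity and crystallinity after storage, since heavily loaded starch can have trouble with both.

Now calculate area as 4 mg divided by the measured four-hour release in mg/cm² of your final formulation.

This advice rests on limited in vitro evidence, and resveratrol may behave differently. A few intermediate loadings will show whether and where your release falls away.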